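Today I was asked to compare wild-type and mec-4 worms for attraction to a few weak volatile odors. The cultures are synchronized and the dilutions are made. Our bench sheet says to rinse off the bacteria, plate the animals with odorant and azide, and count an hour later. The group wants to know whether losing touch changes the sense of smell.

Rinsing will leave mec-4 clumped for about a quarter of that hour, while the odor spreads and evaporates. I could underrate the mutant, even if I ignore worms at the origin.

I will therefore give both strains 15 minutes on plain agar and check that they have separated before adding odorant and solvent. Azide follows five minutes afterward, since applying it at plating could trap wanderers. I will score every plate at the same time beyond two hours, using only animals paralyzed at the spots: (odor − control) / (odor + control).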